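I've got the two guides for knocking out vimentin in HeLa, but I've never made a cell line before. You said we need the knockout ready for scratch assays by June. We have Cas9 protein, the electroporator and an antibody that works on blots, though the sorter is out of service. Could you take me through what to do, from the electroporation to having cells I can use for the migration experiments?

I'd electroporate both guides together and try the edited pool first, since it could be ready in three weeks and avoids clonal differences in migration.

Start with mycoplasma-free HeLa at about 80% confluence. For each guide, mix 50 pmol Cas9 with 60 pmol sgRNA and leave for 15 minutes at room temperature. Combine, add to 200,000 cells and run your electroporator's HeLa programme, then plate into warm medium. Include a control with Cas9 and a non-targeting guide.

After three days, PCR across the cut sites and Sanger sequence. Blot at days seven to ten, once existing vimentin has diluted out. If about 90% has gone, freeze stocks and start your assays. If not, electroporate again.

Meanwhile, clone by limiting dilution as insurance, seeding three 96-well plates at 0.5 cells per well. Mark wells with single colonies in the first week, expand after two to three weeks, and blot about 20. Keep three with no protein and only disruptive alleles, remembering that HeLa can carry extra copies. Allow eight to ten weeks, so start by March.

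For scratches, use confluent monolayers in about 1% serum to limit proliferation, and image the same marked positions at 0, 12 and 24 hours in three independent experiments. Practise on parental cells while you wait, and reblot the pool alongside your assays, because unedited cells can take over.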